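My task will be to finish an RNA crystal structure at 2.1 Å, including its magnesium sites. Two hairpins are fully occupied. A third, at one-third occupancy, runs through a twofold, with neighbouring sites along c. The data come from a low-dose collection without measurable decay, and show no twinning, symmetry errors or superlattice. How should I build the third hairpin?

Radiation damage is the obvious suspect for faint density, but these data show no decay. More important is that two incompatible placements are recorded in one volume. Averaging merges their features at every contour level, so I could take the mate's phosphate for a magnesium ion.

An artificial ordered supercell should help, although it is not established beyond high-resolution protein work. For RNA at my resolution it is only a trial.

I'll triple c, if symmetry and packing allow, giving each orientation its own site and leaving one vacant. All hairpins get full occupancy, with the ordered ones kept identical across their three translations. After reindexing to (h, k, 3l), I'll extend the existing free-R flags to unmeasured reflections so that REFMAC5 fills them in and separates the hairpins.

As a check, I'll deliberately misplace one clear base, which should remain recognisably wrong. If it does, I'll rebuild there, then collapse to the real cell at 0.33 and check refinement against the original data before deposition.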